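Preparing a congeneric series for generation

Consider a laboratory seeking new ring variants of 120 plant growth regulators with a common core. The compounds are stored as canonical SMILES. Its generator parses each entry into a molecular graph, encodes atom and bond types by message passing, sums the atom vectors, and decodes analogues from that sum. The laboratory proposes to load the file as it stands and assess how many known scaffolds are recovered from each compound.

The file can be used unchanged. Input order becomes a concern when a model reads SMILES tokens and has learned from randomised, aligned pairs, because it then tends to conserve the earliest atoms. Here the decoder receives a sum over a graph, which is the same however the string was written. Moving the core forward would accomplish nothing. Generate normally, extract Bemis–Murcko scaffolds, and record the share of known scaffolds each compound recovers, disregarding its own. Report the average alongside recovery for the whole collection.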